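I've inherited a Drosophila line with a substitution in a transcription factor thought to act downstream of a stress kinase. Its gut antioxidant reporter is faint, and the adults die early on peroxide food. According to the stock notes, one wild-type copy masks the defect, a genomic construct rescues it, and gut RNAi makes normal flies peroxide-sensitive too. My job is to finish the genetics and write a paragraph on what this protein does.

I could write "loss of function in an activator," but would anything look different if the protein were stuck repressing? Wild-type protein might outcompete it, explaining both recessiveness and rescue. RNAi flies would still die because they couldn't induce their defenses.

So my first cross puts the hairpin and driver into the homozygous mutant. I'll run wild type alongside, include empty-vector controls for both, and confirm depletion. If the mutant gut brightens, the altered protein was holding expression down. I'll score survival separately, expecting it to reach the null's level at best.

I also need nulls, ideally two independent ones. Calling my allele m, I'll compare m/m, m/+, m/null, null/+ and null/null with wild type. If m/m and m/null are worse than null/null, simple loss can't explain them.

The paragraph on normal function must come from the nulls, so I'll measure several native targets with and without peroxide. Failed induction would show a positive role. Normal resting levels would leave repression open, and I'd test that by asking whether removing the factor restores basal expression in kinase-null flies.

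For now, my draft says "recessive missense allele."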